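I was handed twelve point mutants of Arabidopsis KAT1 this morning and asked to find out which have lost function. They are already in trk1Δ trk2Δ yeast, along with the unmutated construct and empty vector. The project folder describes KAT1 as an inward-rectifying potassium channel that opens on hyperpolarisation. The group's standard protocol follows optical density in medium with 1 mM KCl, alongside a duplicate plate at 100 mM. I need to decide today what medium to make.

I will make the standard 1 mM medium and run the assay as written.

I would hesitate if the channel were poorly suited to uptake. Full-length hERG opens on depolarisation and is probably mostly shut at yeast's very negative membrane potential. It tends to need about 5–10 mM KCl, just below where empty-vector cells begin growing, and at 1 mM its good and dead alleles look alike. Laboratories disagree about that window, so I would have to titrate it myself.

KAT1, however, opens on hyperpolarisation. The yeast membrane favours its open state and drives potassium inward, so I have no reason to raise the concentration.

I will pregrow everything at 100 mM, wash thoroughly and inoculate both plates at OD 0.05. A short KCl series for the two controls will give the routine confirmation that KAT1 grows at 1 mM while empty vector stays flat. Then I will compare slopes of ln(blank-corrected OD) against time. Mutants that resemble empty vector at 1 mM but grow normally at 100 mM go down as nonfunctional.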